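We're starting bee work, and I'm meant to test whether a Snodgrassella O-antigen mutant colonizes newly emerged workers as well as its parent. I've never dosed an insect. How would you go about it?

I'd hand-feed a measured dose to microbiota-free workers, testing each strain separately, and plate their guts five days later.

1. Pull dark-eyed pupae from a brood frame with sterile forceps and let them emerge at 34 to 35 degrees with high humidity. Bees that chew their own way out pick up gut bacteria.
2. Grow both strains on Columbia blood agar at 35 degrees in 5% CO2 for two to three days. Suspend in PBS at an OD600 of 1 and mix equally with sterile sugar syrup just before dosing. Plate each inoculum before and after feeding, since O-antigen mutants may clump or survive poorly.
3. Starve the bees for two to three hours, then slip each into a microcentrifuge tube with the tip cut off. Offer 5 microliters by pipette and exclude any that don't finish.
4. House them by treatment in cup cages with sterile syrup and irradiated pollen. Use three cups of ten per group, including mock-fed controls.
5. Chill the bees, pull the guts, and homogenize and plate the ileum and rectum. Treat cups as replicates, because cagemates share bacteria, and repeat with another hive.

Practice on spare bees first. If they won't drink, coating them with the suspension works through grooming, though the dose is less exact. If the strains colonize equally, a 1:1 competition with marked strains can reveal subtler defects.

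Before concluding that O-antigen matters little, also compete exponential broth cultures at the same viable dose. Many cells on those plates will have stopped growing, and stationary-phase inocula can hide an envelope mutant's defect, perhaps because resting cells better survive arrival in the gut. That may not hold in bees, so compare the two and report how each inoculum was grown.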